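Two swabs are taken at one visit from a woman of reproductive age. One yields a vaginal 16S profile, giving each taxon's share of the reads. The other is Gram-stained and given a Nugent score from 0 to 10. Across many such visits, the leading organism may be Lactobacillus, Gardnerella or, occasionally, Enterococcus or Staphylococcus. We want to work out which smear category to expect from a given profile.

Suppose a field holds N bacteria, of which a fraction f are lactobacilli. Sequencing approximates f, whereas the reader scores roughly N × f. With f = 0.01 and N = 200, there are two rods per field, which score 2 if other scored morphotypes are absent. Rounding that same fraction to "no lactobacilli" predicts 4. Cocci add nothing either way.

Since sequencing does not supply N, the scoring rules alone cannot fix the category. The link must come from paired observations of similar communities.

Therefore, match taxon names to fixed reference centroids, such as VALENCIA's, and assign each profile p to the centroid q that maximizes θ = Σpq / (Σp² + Σq² − Σpq). Tabulate blinded smear categories within each subtype and predict the most frequent.

For Enterococcus-dominated IV-C2 and Staphylococcus-dominated IV-C4, that category is 0–3, one below the arithmetic's 4–6. Sparse rods could explain this, as could other cells mistaken for lactobacilli, but neither explanation has been tested. The expectation rests on rare subtypes in nonpregnant US women, so repeat the tabulation for other populations.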